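When you measure calcium uptake by ¹⁹F NMR of cells loaded with 5FBAPTA, the two familiar peaks are not always the whole signal. In human red cells that have taken up calcium, a broad third peak near 7.3 ppm shows up at 37 °C but not at 20 °C, and is clearest after lysis. It depends on calcium entry and grows as free chelator falls. In warm lysates it has about half the area of the usual calcium-complex peak, so integrating only the familiar pair leaves out about a third of the calcium-dependent signal. Be alert whenever you turn peak areas into amounts of calcium, especially from cool or noisy spectra of intact cells.

1. After the uptake period, remove any gel and wash the cells in calcium-free saline. Washing reduces an interfering peak near 5.5 ppm from calcium-bound chelator outside the cells.
2. Lyse the cells by freezing and thawing, which roughly doubles the signal-to-noise ratio.
3. Record fully relaxed spectra at 37 °C. Integrate free chelator at 0 ppm (F), the usual complex near 5.9 ppm (B) and the broad peak near 7.3 ppm (P). Make sure baseline correction preserves the broad peak.
4. Count P as calcium-bound, giving a bound fraction of (B + P)/(F + B + P). For chelated calcium, multiply by total chelator, measured by spiking the lysate with a known amount of its potassium salt. This accounting is workable, though not known to match true calcium content better than two peaks do. Treat matched controls the same way.

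A likely explanation for the third peak is that some of the calcium complex binds to hemoglobin, which broadens its signal into the noise at 20 °C. Alternatively, warming and lysis could create more of the form that gives this peak. The one-third share is therefore not an established correction for cool, intact cells.

In red cells, the peak follows both drug-induced calcium entry and long incubations in gel. Before trusting two peaks in another cell type, record one washed, partly calcium-loaded lysate at 20 and 37 °C, with an intensity reference and similarly high signal-to-noise ratios. Look for a broad peak that raises the bound fraction on warming and grows with a small calcium addition. Unless that check shows two peaks are enough, wash, lyse, record at 37 °C and count all three.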